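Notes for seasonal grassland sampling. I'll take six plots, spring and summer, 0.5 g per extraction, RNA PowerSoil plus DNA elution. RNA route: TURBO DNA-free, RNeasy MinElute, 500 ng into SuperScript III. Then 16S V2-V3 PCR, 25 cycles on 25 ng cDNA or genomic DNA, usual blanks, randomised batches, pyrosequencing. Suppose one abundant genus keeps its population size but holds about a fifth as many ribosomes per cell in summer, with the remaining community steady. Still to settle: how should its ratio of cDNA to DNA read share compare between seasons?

With population sizes unchanged, the genus's DNA share should stay about constant, while its cDNA share follows its contribution to the ribosome pool. One complication is that an abundant genus shrinks that pool when it loses ribosomes. If its spring share of the rRNA is p, its summer ratio will be 0.2/(1 − 0.8p) times the spring ratio. That gives 0.22 for a 10% spring share, 0.26 for 30% and 0.33 even for 50%, so it would have to dominate overwhelmingly to hide the drop.

I also considered PCR saturation, since 25 ng of cDNA carries far more 16S templates than 25 ng of genomic DNA and will probably plateau before cycle 25. That can compress differences for abundant sequences, but the templates share primers and largely stop amplifying together, so it is unlikely to erase a fivefold change. Stable biases from operon copy number, extraction and primer matching largely cancel when you compare the same genus between seasons.

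Expect the cDNA to DNA ratio to be clearly lower in summer, at roughly a fifth to a quarter of its spring value, or nearer a third if the genus supplied half the spring rRNA. The other taxa's ratios should rise somewhat without any change in their own ribosome content.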